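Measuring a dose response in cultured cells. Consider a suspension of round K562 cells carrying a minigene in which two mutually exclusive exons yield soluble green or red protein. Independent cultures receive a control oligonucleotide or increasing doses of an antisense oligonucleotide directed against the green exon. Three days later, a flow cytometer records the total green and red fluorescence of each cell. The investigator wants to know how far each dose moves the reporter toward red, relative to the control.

Most people would begin by dividing red by green and normalizing to the control, and here that is the correct analysis.

More care is needed when a ratio is sampled from different parts of a neuron. In larval fly motor neurons, terminals can favor the dominant exon more strongly than somata do. Such work requires matched compartments, with a color-swapped reporter to show whether a shift follows the exon or the fluorophore. The cytometer, however, collects light from the whole of each round cell. No compartment is standing in for another, and the constant difference in detection between the colors divides out of the fold change.

Proceed by gating live, single, reporter-positive cells. Compensate with single-color controls, and subtract the autofluorescence of cells lacking the reporter. Calculate red/green for each cell and take the median for each culture. Divide this by the matched control's median, then plot the log2 fold change against dose, using independent cultures as replicates. The curve describes the relative change in reporter protein accumulated by the time of harvest.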